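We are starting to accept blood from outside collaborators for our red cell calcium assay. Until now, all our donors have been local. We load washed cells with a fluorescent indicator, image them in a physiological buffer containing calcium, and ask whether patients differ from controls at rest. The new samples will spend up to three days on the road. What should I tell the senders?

What your assay sees is the state of the cells on reaching your buffer, and their fuel and membranes appear to count for more than their calcium surroundings on the road. So tell the senders to use citrate-phosphate-dextrose-adenine (CPDA) and keep the blood at 4°C.

Ambient heparin sounds gentler, but it lets glucose and ATP run down until cells become leaky and read falsely high. Ambient EDTA also fails. Either refrigeration or CPDA can hold the baseline for roughly three days, and using both gives you a margin.

Senders should fill tubes completely, chill them promptly, shield them from freezing and enclose healthy blood handled alike. At your end, check for hemolysis, wash and load with glucose and calcium present, and read at a fixed time after the signal levels off.

Not every laboratory finds the same, so test this first. Store patient and control blood with occasional shaking, and divide the readings on days one, two and three by each donor's fresh value. If the drift rivals your expected effect, measure at the collection site.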